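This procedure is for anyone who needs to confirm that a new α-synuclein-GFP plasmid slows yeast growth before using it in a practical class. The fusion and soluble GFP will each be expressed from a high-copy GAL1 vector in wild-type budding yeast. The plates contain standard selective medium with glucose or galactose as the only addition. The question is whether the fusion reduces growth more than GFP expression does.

1. Check the strain and medium, because they determine the controls. With fumonisin B1 or an ELO3 deletion, overexpressed GFP with a short plasma membrane anchor impairs growth, so it must be run beside soluble GFP. Here the cells are wild type and untreated. Anchored GFP sits at the membrane of such cells and they grow normally, so the usual controls suffice.
2. Grow the fusion, soluble GFP and empty vector strains without induction, so that toxicity does not affect the starter cultures. Empty vector provides the growth baseline.
3. Adjust the cultures to equal density and spot tenfold dilutions on both sugars. The glucose plate shows whether you loaded similar numbers of cells.
4. Check fluorescence in samples induced with galactose, since a fair comparison needs similar expression.
5. Score the plates after 3 days at 30°C. If the fusion strain grows worse than the soluble GFP strain only on galactose, conclude that it slows growth beyond GFP expression alone and approve the plasmid.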